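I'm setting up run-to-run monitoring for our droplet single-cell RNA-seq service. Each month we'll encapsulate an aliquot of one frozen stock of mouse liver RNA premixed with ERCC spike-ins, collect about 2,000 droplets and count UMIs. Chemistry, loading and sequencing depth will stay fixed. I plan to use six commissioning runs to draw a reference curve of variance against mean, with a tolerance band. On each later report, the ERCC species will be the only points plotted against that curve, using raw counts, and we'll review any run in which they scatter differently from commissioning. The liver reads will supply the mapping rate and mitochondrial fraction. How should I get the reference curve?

Every droplet receives the same purified RNA mixture, so there is no cell-to-cell biology here. Variation in raw counts should come from molecular sampling plus differences in droplet volume and bead efficiency. I therefore expect variance to equal the mean at low abundance and gain a term proportional to the squared mean at high abundance.

The liver genes offer thousands of points for a curve, but later reports will show only ERCC species. Those transcripts have shorter poly(A) tails and different sequences, and may be captured less efficiently. Lower capture alone mostly slides a point along the same curve, although a different sensitivity to bead quality could move it off. Fitting the spike-ins themselves removes that question at little cost, since they span a wide abundance range.

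That leaves little separating commissioning from later runs. The stock, chemistry, loading and depth are fixed, so raw counts are comparable. Spike-ins cannot report on cell lysis, but that limits the scope of the monitoring without biasing it. Storage decay should be small with single-use aliquots. About 2,000 droplets should estimate variance adequately for all but the rarest species.

The band needs to describe where one new run will fall. Pooling droplets across runs would mix shifts between runs into the variance, while a confidence interval on the fitted line would be too narrow.

I would calculate each ERCC species' raw mean and variance separately within each commissioning run, keeping species consistently detected in all six. I would then fit variance as the mean plus a constant times the mean squared, working on log axes, and draw an abundance-dependent prediction band from the residuals. As one check, I would leave out each run in turn and confirm that its points largely fall within the band from the other five. I am confident in this reference, though six runs will set its width only approximately.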